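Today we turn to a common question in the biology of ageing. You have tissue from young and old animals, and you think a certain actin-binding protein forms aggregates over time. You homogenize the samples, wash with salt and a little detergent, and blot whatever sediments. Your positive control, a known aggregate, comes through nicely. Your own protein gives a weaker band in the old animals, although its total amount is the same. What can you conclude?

About aggregation, you can conclude very little. Gentle washing leaves actin filaments behind, and their binding partners probably stay with them. Your band therefore adds together a large functional pool and a small aggregated one. Let the first shrink while the second grows, and the sum can still fall. Your positive control shows that aggregates get into the pellet, but says nothing about what else does.

To separate the pools, go back to the tissue and extract more stringently, with Triton, dense sucrose, a long salt and DNase incubation, and repeated 0.5% sarkosyl. Now, here is the part to write down. You must demonstrate two things about that final pellet: actin is undetectable, and a known aggregate is still there. Adjust the washes until both hold, and only then compare young with old.

There is a cost, because harsh washes strip away some real aggregates. And we have little evidence on how often the two preparations disagree, so run them alongside each other. Until you have, report a possible loss of cytoskeleton-bound protein, with aggregation unresolved and possibly increased.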